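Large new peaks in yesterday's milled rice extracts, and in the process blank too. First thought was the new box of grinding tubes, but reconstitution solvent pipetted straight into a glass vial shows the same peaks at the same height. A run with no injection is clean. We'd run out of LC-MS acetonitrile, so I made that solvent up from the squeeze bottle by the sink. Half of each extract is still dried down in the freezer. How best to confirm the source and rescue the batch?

The squeeze bottle is almost certainly the source, through leached plastic additives or dirty contents. Your glass vial test clears the grinding tubes.

To confirm, inject the bottle's acetonitrile, fresh LC-MS acetonitrile and your water separately, diluting the acetonitrile with fresh water and using clean glassware. If all show the peaks, check the water, vials, caps, tips and needle wash, which a run without injection doesn't test.

The frozen halves should be fine, provided that solvent only entered at reconstitution. Borrow LC-MS acetonitrile, or use LC-MS methanol throughout if you can't, and check the new mix is clean. Reconstitute the saved process blank and one sample first, then the rest, with a fresh pooled QC.

Flush the injector and discard anything else made from that bottle. Rerun rather than subtracting the blank, because large peaks can suppress coeluting analytes.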